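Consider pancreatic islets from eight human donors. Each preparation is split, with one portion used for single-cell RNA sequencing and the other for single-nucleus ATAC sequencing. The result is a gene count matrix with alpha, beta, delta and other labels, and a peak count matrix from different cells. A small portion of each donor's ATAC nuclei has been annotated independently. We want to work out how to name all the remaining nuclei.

Begin with how the counts arise. Each cell has a hidden state z, and we observe either its transcripts x or its accessible peaks a. Two encoders estimate that state as f(x) and g(a). Since no cell supplies both measurements, prior peak–gene relationships must connect them. GLUE uses these relationships while minimizing an unsupervised loss, L₀. Keep the counts, since binarizing both matrices discards information with no expected benefit.

A label y transfers correctly when a location means the same thing in both assays:

P(y | f(x) = z) ≈ P(y | g(a) = z).

Under this condition, nearby RNA cells estimate an ATAC nucleus's identity. Find its 30 nearest RNA neighbors, calculate p(c) = (neighbors of type c)/30, and assign the type with the largest value.

Now consider training a linear classifier along with the embedding:

L = L₀ + λ × mean over RNA cells of [−log softmax(Wf(x) + b)ᵧ].

The added cross-entropy contains f but not g. It can therefore fall, and RNA clusters can sharpen, without any ATAC nucleus becoming better placed. It might even weaken alignment by emphasizing distinctions that chromatin lacks. That mechanism is untested, and the algebra shows only that a gain is not assured. In practice, this addition usually fails to help and tends to harm GLUE even on shared types. It can also make ATAC-only types harder to flag as uncertain.

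The default is therefore λ = 0, followed by the neighbor vote. Some methods, notably scDML, do benefit from labels, so any departure needs its own test on ATAC cells:

1. Train at zero and several positive weights, using identical seeds and readout.
2. On annotated ATAC nuclei, calculate balanced accuracy = (1/C) Σ (correct calls in type c / nuclei of type c), over the C shared types.
3. Choose λ on four donors and evaluate it on the other four.
4. Retain a positive λ only if its improvement exceeds variation across runs.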